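Dear student,

Seeing two isolated nerve fragments side by side, you might hastily call them a synapse. But formaldehyde can stick unrelated fragments together in suspension, probably because its reactions cannot be fully stopped. More generally, preserving things that are free to collide can manufacture associations. I thought of this on reading your proposal.

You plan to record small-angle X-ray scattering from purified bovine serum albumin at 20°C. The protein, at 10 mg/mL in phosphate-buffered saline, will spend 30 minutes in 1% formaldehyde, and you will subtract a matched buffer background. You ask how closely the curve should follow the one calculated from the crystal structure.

Your particles will also be drifting about while bonds form, so a passing encounter can become permanent. Albumin molecules correspond to the fragments, and linked clusters to the false synapses. Expect excess intensity at the smallest angles, which you could misread as natural self-association.

The cell fixation dose of 1% formaldehyde can aggregate purified protein in only 10 minutes. Nerve terminals do better with a cross-linker called EGS, but for proteins the supported choice is BS³, which preserves scattering at 1-10 mM for as long as an hour. Give your albumin 1 mM, freshly dissolved, for 30 minutes, then add Tris to 20-50 mM. Failing that, 0.1% formaldehyde largely preserves curves for about 20 minutes. Since albumin may already contain oligomers, compare against an untreated aliquot as well as the crystal structure, and reject any treatment that lifts the curve below about q = 0.5 nm⁻¹.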